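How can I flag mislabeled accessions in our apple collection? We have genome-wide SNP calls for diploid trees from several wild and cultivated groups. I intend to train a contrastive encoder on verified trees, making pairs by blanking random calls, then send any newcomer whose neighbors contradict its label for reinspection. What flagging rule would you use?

Your list would probably accuse many correctly labeled trees, because blanking alone can roughly quadruple classification error, however heavily you blank. Fix the pairs first with unflagged allele flips. For each view, draw a rate uniformly from 0 to 0.99 and change calls with that probability: 0 and 2 become 1, while 1 becomes 0 or 2 equally often. Blank only afterward, at an independent rate. Then flag trees outvoted by their three nearest references. The gain in apples is uncertain, so compare both versions on withheld verified trees.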